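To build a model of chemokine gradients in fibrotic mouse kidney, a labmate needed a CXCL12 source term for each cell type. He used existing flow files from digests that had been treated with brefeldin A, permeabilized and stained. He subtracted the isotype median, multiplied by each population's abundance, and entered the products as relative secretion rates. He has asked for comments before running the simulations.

These inputs could turn a sink into a source and put the predicted gradient in the wrong place. Permeabilized cells stain for CXCL12 bound to their exterior as well as CXCL12 inside. Brefeldin A leaves the bound pool there, and isotype subtraction cannot remove specific signal. Capture can account for over half of a population's staining and need not be equal across populations, so rescaling will not fix it.

He should split fresh digests, staining one aliquot cold and intact before fixing and permeabilizing it, and the other afterward. Antibody, concentration and settings must match, and each aliquot needs its own background control. Total minus surface, using corrected medians, then approximates internal protein for each population.

Source terms belong to populations in which Cxcl12 transcript supports that internal signal, since cells can also endocytose the chemokine. Even then, the values are rough guides and do not measure secretion rates. Evidence for unequal capture comes from one tumor model, so he should calculate surface divided by total to see its extent in kidney.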